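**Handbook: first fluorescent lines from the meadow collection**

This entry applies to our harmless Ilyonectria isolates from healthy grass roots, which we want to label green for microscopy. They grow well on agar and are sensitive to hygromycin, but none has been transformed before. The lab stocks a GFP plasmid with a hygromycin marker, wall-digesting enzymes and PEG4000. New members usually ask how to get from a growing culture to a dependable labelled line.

Begin with mannitol in both the buffer and the PEG solution. In Ilyonectria, the customary sorbitol or sucrose can give tens of times fewer transformants, or none.

1. Make STC from 20 g mannitol, 0.735 g CaCl₂·2H₂O and 5 mL of 1 M Tris-HCl (pH 8.0), with water to 100 mL. Prepare 40% PEG4000 in it. Warm to dissolve and watch for crystals, since mannitol is near saturation. That inconvenience is no reason to replace it.
2. Digest 72-hour mycelium in 0.7 M NaCl with 20 mg/mL driselase and 10 mg/mL lysing enzyme for 2–3 hours at 30 °C. Younger cultures yield less, and lysing enzyme alone is ineffective.
3. Add 10 µg plasmid to 200 µL protoplasts at 2 × 10⁷/mL in STC. Leave on ice for 30 minutes, slowly add 1 mL PEG solution to promote uptake, and wait another 30 minutes.
4. Let the cells recover overnight at 20 °C in TB3 (3 g yeast extract, 3 g casein hydrolysate and 220 g mannitol per litre). Select by embedding in TB3 agar with 10 µg/mL hygromycin, then subculture at 25 µg/mL.
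5. **For each new isolate, cross mannitol, sorbitol and sucrose at 200 g/L with 20%, 40% and 60% PEG in triplicate, and choose by transformant count.** Keep protoplasts, DNA and plating medium constant. Vary both factors together because the wrong PEG level can hide the right sugar. Include 1.10 M sucrose to match the others' molarity.
6. Compare plating media separately, because the best sugar for regrowth can nearly fail in STC. Percent regeneration is 100 × (colonies with osmoticum − colonies without) / protoplasts plated.
7. After six subcultures, confirm stability by PCR and fluorescence against the wild type.

The evidence for mannitol is narrow and its mechanism is unknown, so let step 5 settle the choice for your isolate.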